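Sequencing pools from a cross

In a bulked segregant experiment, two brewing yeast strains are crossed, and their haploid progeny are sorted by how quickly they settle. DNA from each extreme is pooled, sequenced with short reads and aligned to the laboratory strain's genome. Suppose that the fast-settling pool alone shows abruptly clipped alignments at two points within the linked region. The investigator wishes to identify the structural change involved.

Joining the points may invent a rearrangement. DNA private to one parent follows the trait into its pool, and its reads, lacking a proper destination, can align in part to a small repeat at an unchanged locus. Pooling preserves this error faithfully.

Return to individual segregants from both pools, amplify across each point, and sequence the full products with long reads. Write any new allele into the reference where its flanks match, then align both pools again. One variant accounts for the pattern only if the original clipping clears at both points.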